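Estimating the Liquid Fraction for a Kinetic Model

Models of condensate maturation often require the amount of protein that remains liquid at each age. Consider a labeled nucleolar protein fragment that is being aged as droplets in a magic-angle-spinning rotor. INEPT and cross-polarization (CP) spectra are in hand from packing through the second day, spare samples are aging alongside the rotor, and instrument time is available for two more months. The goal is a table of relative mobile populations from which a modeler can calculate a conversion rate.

Dividing each INEPT area by the first can give a table that runs in the wrong direction. Over weeks, INEPT can grow and sharpen despite accumulated solid, probably because the protein that stays liquid tumbles faster. A model fed those ratios could infer dissolution that never happened.

The essential step is to correct for relaxation. Approximately,

N ∝ A / exp(−tH/T2H − tC/T2C).

Here N is the mobile population, A is the INEPT area, tH and tC are the total proton and carbon transfer delays, and T2H and T2C are the corresponding transverse relaxation times. Faster motion lengthens both relaxation times and increases the signal per molecule.

Begin by fitting the first two days of CP and INEPT with independent slopes. Leave the CP intercept free, since solid can form within hours. Do not require the populations to sum to a constant, because protein with intermediate motion may escape both measurements.

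Next, continue collecting both spectra beyond the CP plateau, since INEPT may still be climbing. Give each signal its own curve, permitting a shallow dip and later rise for INEPT. Record linewidths and any newly resolved J multiplets as signs of changing motion.

At every age to be tabulated, measure both relaxation times and calculate N. Normalize to the earliest session with relaxation data, without calling that point entirely liquid. Carry forward about 10% intensity uncertainty between sessions, plus the relaxation errors.

Before releasing the table, examine the spare samples. Verify that droplets remain, and run supernatant gels for fragments or an increasing intact band, since proteolysis and dissolution also sharpen lines. Keep any bulk-phase data separate, as both CP growth and the late rise may be weaker there.

Laboratories report mixed outcomes, and condensates that harden throughout or are stabilized by RNA may behave differently. Plot raw and corrected areas together to check whether the correction matters for your protein.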